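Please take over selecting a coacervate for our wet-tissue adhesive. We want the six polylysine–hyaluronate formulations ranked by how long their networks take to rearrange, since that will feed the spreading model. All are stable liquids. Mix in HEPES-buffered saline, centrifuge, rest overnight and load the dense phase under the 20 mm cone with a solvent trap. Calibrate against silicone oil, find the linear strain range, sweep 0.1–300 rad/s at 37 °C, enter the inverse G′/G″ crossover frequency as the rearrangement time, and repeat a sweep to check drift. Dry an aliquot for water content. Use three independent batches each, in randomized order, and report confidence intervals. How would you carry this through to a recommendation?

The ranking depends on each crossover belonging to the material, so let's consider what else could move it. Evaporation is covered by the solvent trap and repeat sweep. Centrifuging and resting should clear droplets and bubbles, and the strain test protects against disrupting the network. But would even a real crossover measure network rearrangement? Its inverse equals the relaxation time for a single Maxwell mode, whereas these chains can both change conformation quickly and exchange partners slowly. A fast mode adds to G″ and pushes the crossing to higher frequency. If we calculate two modes with equal viscosities and times of 10 and 200 ms, we get one clean crossing corresponding to about 11 ms. The fast mode's share may vary among our formulations, so we could compare different motions and reproducibly misrank them.

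I would keep the measurements and change the analysis. Using data clear of the torque and inertia limits, we fit G′ and G″ together to two Maxwell modes, retaining one if it fits as well. We then rank by the slower time, with confidence intervals across the three batches, extending below 0.1 rad/s if that time is poorly constrained. That time goes into the spreading model, and we recommend the formulation that best meets its target, leaving indistinguishable candidates tied.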